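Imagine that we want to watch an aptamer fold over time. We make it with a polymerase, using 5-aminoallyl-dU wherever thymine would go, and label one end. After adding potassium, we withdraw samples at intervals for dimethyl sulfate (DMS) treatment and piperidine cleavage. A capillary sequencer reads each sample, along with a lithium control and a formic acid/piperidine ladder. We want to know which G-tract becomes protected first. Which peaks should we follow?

You will be tempted to follow every peak common to the ladder and DMS traces. But gels show that enzymatically made aptamers break at aminoallyl-dU in both reactions, and changing the detector won't remove those fragments. They look like guanines, and counting them that way shifts your later assignments.

So make the ladder from the modified strand and take out your sequence. Assign ladder peaks to A, G and aminoallyl-dU, and DMS peaks to G and aminoallyl-dU, leaving room for each modified site without forcing the tally. Then follow only the true guanines through time.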